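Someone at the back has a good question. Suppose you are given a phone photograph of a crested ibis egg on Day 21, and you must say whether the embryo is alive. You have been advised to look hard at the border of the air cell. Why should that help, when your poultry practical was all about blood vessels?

The reason is unsettled, but the pattern is clear. In these photographs, a sharp border strongly favors life. It forms over Days 7–12, and later blurring favors death or infertility. Dark, spotted shells and limited picture quality may hide vessels. Timing may also matter, because vessels regress after about Day 20. Blurring itself may come from decay, in which case a fresh death could escape notice. Either way, follow the border, shadows and vessels together across days. For your Day 21 egg, overlook the fading vessels, keep it if the border is sharp, and recandle before discarding it if blurred.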